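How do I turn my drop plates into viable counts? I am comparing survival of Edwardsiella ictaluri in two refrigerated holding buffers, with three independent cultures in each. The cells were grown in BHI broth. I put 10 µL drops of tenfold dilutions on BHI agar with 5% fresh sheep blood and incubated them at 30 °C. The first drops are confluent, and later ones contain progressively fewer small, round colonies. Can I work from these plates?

Yes, the standard calculation applies. The time to worry with this species is when it is counted on plain BHI agar, where it can grow in patches and fail to give isolated colonies. Peroxide in the medium is the suspected cause, and bovine liver catalase at 100 U/mL restores colonies, although that observation comes from one strain. Your agar contains fresh blood, whose red cells already supply catalase, and your drops thin out into individual colonies as they should. You have no reason to change the medium.

1. Read the plates at 48 hours and look again later to confirm that the numbers have stopped rising. Use the same final reading time for both buffers.
2. For each culture, choose a dilution with clearly separate colonies, ideally about 3 to 30 per drop. Leave out the confluent drops.
3. Check that neighbouring countable dilutions differ roughly tenfold, allowing for scatter when colonies are few.
4. Average the replicate drops at your chosen dilution, including any that happen to have no colonies.
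5. Multiply that mean by the dilution factor and divide by the drop volume in millilitres. For example, a mean of 14 colonies at a 100,000-fold dilution would give 14 × 100,000 / 0.01, or 1.4 × 10⁸ CFU/mL.
6. Divide each result by the same culture's count at the start of storage to obtain its surviving fraction. If you have no starting counts, you can compare final concentrations, provided that both buffers received equal inocula.
7. Take the base-ten logarithms and compare the buffers, treating the three independent cultures as your replicates. Repeated drops from one tube improve that tube's estimate but are not additional cultures.

Report the individual values along with their mean and spread, and state the agar, incubation temperature and reading time.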